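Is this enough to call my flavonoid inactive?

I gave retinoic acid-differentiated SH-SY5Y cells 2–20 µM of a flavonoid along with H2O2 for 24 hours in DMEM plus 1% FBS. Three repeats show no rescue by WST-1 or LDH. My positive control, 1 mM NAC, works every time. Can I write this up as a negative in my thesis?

Writing "inactive" could blame the flavonoid for a limitation of your medium. Low-serum DMEM can hide protection that shows up in Neurobasal, and NAC succeeds in both, so it can't exclude this.

Repeat with cells switched a day ahead to serum-free, phenol red-free Neurobasal-A plus 0.4% antioxidant-free B27, alongside DMEM. Retitrate peroxide to match the injury, and keep adding the flavonoid simultaneously. Include 5 µM carnosic acid as a medium-sensitive check, though the evidence extends only to that compound. Until then, write "no protection detected in this medium at this injury level."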